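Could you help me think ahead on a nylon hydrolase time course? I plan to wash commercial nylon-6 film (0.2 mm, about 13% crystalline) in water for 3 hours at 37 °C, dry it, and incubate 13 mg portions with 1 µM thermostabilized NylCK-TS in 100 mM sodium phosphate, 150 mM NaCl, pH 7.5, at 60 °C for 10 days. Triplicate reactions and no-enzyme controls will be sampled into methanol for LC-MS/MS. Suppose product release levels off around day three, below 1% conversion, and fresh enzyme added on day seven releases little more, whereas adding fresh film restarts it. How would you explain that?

I start with an amide bond, which must be exposed and mobile enough to enter the active site. Its fragments must then dissolve and survive sampling. Long fragments stay on the film uncounted, but short ones should remain soluble in aqueous methanol. Since fresh film restarts release in the same liquid, I can discount dead enzyme, strong product inhibition and a solubility ceiling.

Could soaking make the film indigestible? Wet nylon at 60 °C is above its glass transition, so some crystallization is possible. But it starts about 87% amorphous, and even doubled crystallinity would leave most of it so. I doubt that explains stopping below 1%, and film presoaked for seven days without enzyme would check it.

What gets left behind is the interior, which a protein cannot enter. Even 1% conversion equals only about a micrometre from each face. Residual oligomers surviving the wash may supply some product, so I wouldn't assign it all to polymer, but they too are a finite pool.

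I would explain the plateau as exhaustion of a small pool of accessible substrate, chiefly exposed chain ends and loose surface segments, while the enzyme remains active. More surface area should raise the yield, whereas more enzyme should not.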